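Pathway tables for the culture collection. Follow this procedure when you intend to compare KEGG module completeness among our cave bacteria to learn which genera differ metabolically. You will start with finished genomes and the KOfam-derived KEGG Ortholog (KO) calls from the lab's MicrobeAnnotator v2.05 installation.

1. Identify calls whose profiles have no bit score threshold in the installed release. Our software passes even very weak ones, inflating completeness.
2. Delete them and recompute, because one can complete a short module. Mark affected modules unresolved, since real genes may be lost.
3. Recover near misses, which thresholds exclude. Give an unannotated protein a KO if all hits reaching half their threshold, with e-values no higher than 1e-5, name it.
4. Flag these additions, which are less well supported, and compare genera using the corrected scores.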